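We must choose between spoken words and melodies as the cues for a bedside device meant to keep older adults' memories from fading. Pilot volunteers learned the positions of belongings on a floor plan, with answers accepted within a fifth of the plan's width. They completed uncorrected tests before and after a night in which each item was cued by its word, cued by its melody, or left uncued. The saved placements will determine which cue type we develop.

Cue types will be ranked by how much they reduce drift, the straight-line distance between an item's bedtime and morning placements, relative to each volunteer's uncued items. Permissive training leaves people with personal, slightly misplaced locations, which cues presumably reactivate. Distance from the correct position ignores direction, so even baseline-adjusted scores could lead us to discard an effective cue. Since drift's advantage is provisional, we will first confirm, pooling conditions, that morning answers generally lie nearer bedtime answers than targets, and otherwise rank by accuracy. Both scores will accompany the recommendation.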